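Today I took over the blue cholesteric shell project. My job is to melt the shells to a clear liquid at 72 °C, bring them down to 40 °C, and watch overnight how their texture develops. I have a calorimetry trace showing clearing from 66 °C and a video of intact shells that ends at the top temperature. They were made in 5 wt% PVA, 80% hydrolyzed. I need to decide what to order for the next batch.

That video stops before the risky moment. At this hydrolysis, shells can tolerate melting and then pop within seconds of becoming cholesteric again. Since my experiment requires that return, I will order 99+% hydrolyzed PVA, dissolve it at 90–95 °C, and put 5 wt% on both sides of the shell. That should keep them whole. I will lose the anchoring switch just below clearing, but I don't need it. Only qualitative evidence from one mixture family backs this, so I will film a few shells cooling and count the survivors first.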